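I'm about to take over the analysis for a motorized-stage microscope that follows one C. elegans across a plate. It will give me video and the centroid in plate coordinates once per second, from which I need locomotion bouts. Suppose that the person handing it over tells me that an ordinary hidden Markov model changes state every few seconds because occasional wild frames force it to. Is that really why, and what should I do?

That explanation is only a possibility. Seconds-long Gaussian states are familiar from bench work, and one extreme frame can outweigh a fixed switching penalty, but the model might instead be following real pauses and reversals.

I'll fit Student's t emissions with three degrees of freedom, pooled covariance and a switching probability fixed at 1/86,400 per frame, expecting bouts of a minute or two. Then I'll run Gaussians with the same settings and watch the switches on video. If they mark real brief behaviors, I'll adjust the penalty or add states. If only Gaussians fragment without such behaviors, I'll keep t.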